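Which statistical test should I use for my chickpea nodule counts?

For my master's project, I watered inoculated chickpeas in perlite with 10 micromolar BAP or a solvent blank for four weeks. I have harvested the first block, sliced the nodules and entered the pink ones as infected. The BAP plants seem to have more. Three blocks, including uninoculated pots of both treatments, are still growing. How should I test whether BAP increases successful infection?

Best answer: Testing those counts could give you an increase made entirely of uninfected tissue. BAP alone can make chickpea form pseudonodules whose centres go pink by three to four weeks. One of these for every real nodule would double your count. They can even have peripheral vascular bundles.

Change how you score the remaining blocks. Count everything, pick structures at random from each plant, and section them centrally, pink ones included. Use 0.05% toluidine blue at pH 4.4. Razor sections will do if they distinguish your inoculated blanks from your uninoculated BAP plants.

Look for big central cells filled with dark purple, which indicate infection. If several slices show just smaller cells with clear interiors, score the structure uninfected, even with purple walls. Set rotten ones aside as unscorable. Multiply each plant's total by its own infected proportion, then compare treatments with block in your model.

The pinkness is not widely documented, so inspect your uninoculated BAP roots yourself. Pink there does not prove contamination, which your uninoculated blanks help detect. Avoid calling the pigment leghaemoglobin, as it is unidentified.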